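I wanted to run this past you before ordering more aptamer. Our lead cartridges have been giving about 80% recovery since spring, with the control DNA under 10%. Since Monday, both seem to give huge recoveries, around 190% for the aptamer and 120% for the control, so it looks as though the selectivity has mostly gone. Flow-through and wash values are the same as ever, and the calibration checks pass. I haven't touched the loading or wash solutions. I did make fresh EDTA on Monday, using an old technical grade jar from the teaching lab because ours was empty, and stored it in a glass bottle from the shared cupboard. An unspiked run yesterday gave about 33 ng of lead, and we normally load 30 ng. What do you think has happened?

Your new EDTA is almost certainly contaminated with lead, from either the technical grade powder or the glass bottle. The 33 ng blank is 110% of your usual load, and subtracting it gives 80% for the aptamer and 10% for the control, essentially your old results. The selectivity looks intact, so don't order more aptamer.

Here is what I'd do:

1. Measure Monday's EDTA directly, without a cartridge, at your usual dilution. About 33 ng per elution volume would confirm it.
2. Make a new batch from high-purity EDTA and ultrapure water in acid-washed polypropylene or PFA. Use trace metal grade base to adjust the pH, and check it on a separate aliquot. Measure this batch before use too.
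3. Flush the cartridges with the clean EDTA, rinse and re-equilibrate thoroughly, then run an unspiked blank. Once that is back to its usual level, repeat the 30 ng test on both.

If Monday's EDTA turns out to be clean, or the blank stays high, collect clean eluent through an empty cartridge to check the housings, frits and tubes.

Rerun anything important measured since Monday, as the blank is too large for a reliable correction. Retire the bottle from trace work, since EDTA readily strips metals from glass, and run a blank on each new batch of eluent.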